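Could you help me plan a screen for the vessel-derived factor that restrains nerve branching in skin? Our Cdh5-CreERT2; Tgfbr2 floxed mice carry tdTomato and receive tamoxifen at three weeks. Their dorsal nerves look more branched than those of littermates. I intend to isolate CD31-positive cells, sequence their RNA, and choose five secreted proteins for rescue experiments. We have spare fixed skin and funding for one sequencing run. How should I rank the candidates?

The usual route is to rank secreted genes that change in purified endothelium, but that assumes the defect starts in vessels. Your driver also recombines in perineurium, the VE-cadherin-expressing sheath of nerve bundles, where receptor loss can itself change branching. CD31 selection would discard those cells while still giving you a plausible candidate list. I would establish the responsible population before paying for rescues.

1. Start with your spare skin. Cut thick sections, stain for CD31, neurofilament and S100β, and step through the confocal planes. A tdTomato-positive, CD31-negative tube containing axons and Schwann cells indicates perineurium. Concentrate on large bundles, since fine endings seldom have this sheath.

2. Spend the sequencing run on single cells sorted for tdTomato, from replicate mutants and Cre-positive reporter controls. Annotate perineurium by Krt19, Slc2a1, Itgb4 and Perp without Pecam1, even if a trajectory suggests endothelial progenitors. Keep any Schwann and mural cells too.

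3. Determine which populations express Tgfbr2, and confirm loss with an assay for the floxed exon. If only endothelium loses expression, your original screen is reasonable.

4. If sheath cells lose it too, make the most informative cross, which is Tgfbr2 deletion with Krt19-CreERT and a reporter. This spares skin vessels. Because labeling is sparse, count branch points per labeled nerve structure in mutants and reporter-bearing controls. Match hair cycle stages, since nerves remodel with them, and inspect follicle shape and cycling, since follicles also recombine.

5. Let the genetics direct the ranking. If branching increases again, prioritize perineurial changes, including matrix genes such as laminins. An unchanged pattern could simply reflect too little deletion. Commit to vascular factors once a driver verified to spare perineurium reproduces the defect.

The evidence for perineurial control of branching is thin and concerns Alk1, so your receptor needs its own test. Meanwhile, describe the requirement as lying in Cdh5-expressing cells, with endothelial and perineurial contributions unresolved.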